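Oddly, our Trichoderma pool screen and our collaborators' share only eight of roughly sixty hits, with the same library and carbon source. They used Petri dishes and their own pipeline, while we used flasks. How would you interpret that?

I'd suspect noise in your flask screen first, then analysis differences and real differences between plates and flasks. Trichoderma mycelium from liquid can give almost uncorrelated replicate scores, while new conidia harvested from agar tend to agree much better. The cause is uncertain, but lucky germlings may dominate the biomass, whereas sporulation repackages nuclei into mixable units. Ask what your collaborators harvested. Still, eight shared hits is well above chance for a genome-wide library, and short lists can overlap poorly even when the underlying scores agree.

I'd work through it in this order:

1. Correlate replicate gene scores within each lab, since known pathway mutants can drop out even when most scores are noise. If yours barely correlate, treat flask-only hits as unconfirmed. Look for low starting counts, roughly under 30 reads, and hits resting on one insertion.
2. Swap raw reads and run both datasets through both pipelines, using the same barcode map and annotation. Count filters, normalization and the reference sample can all change the hits. If the lists converge, settle on one pipeline.
3. Plot all gene scores against each other. If your hits trend the same way in their data but miss the cutoff, analyse the screens jointly. Strong, reproducible effects confined to one lab suggest biology.
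4. Compare starting samples, because separately expanded copies of a library drift. Restrict the comparison to genes well represented in both.
5. Examine the remaining differences by function. Plates reward hyphal spread and, if spores were harvested, conidiation. Flasks select on pellet formation and oxygen tolerance, and share secreted enzymes more freely, which can hide degradation defects. Check light, base medium and growth duration too.

If your flasks are noisy, switch to plates and harvest new conidia, with matched glucose plates to filter out general sporulation defects. If you need submerged growth or your carbon source prevents sporulation, more replicates or better coverage may help.

If reanalysis doesn't settle it, have one lab run plates and flasks from a single aliquot, with four replicates each, a glucose control in both formats and identical DNA processing. Differences that reappear consistently are due to format, while those that vanish point to noise, stocks or handling.

Meanwhile, the eight shared genes are your best candidates for follow-up. Test them as individual mutants in both formats, along with three or four strong hits unique to each lab.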